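The thread in today's reading is that a reference can carry some of the effect I am looking for, so that measuring from it sells the effect short.

Washed red cells, for example, can break open in buffer alone. A test protein probably cushions them against this background damage even while causing damage itself. Against buffer it looks harmless, whereas against an inert protein such as albumin its activity can show.

Then there are malaria parasites in which a drug keeps a transport gene working. Even on the drug, transport can fall below normal, perhaps because expression is incomplete. Comparing cultures on and off it misses their common defect, which the unmodified parent reveals.

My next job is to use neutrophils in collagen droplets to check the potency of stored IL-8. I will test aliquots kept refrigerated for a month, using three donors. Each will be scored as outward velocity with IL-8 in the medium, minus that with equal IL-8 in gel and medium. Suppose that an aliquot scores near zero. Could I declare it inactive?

My reference contains the very material I am testing, so, like the parasites on their drug, it may already resemble the test. Equal additions don't guarantee the absence of a gradient. Cells can drift slightly outward, possibly because collagen adsorbs attractant, although the evidence is modest. A weakened but active aliquot might produce small outward velocities in both conditions, and I would wrongly call it dead.

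Swapping the control out, as with albumin, would cost me useful information about speed. I'll keep the equal droplets for that, comparing them with IL-8-free droplets from each donor. Those IL-8-free droplets will also set my zero for direction, once I have confirmed that they barely drift. Finally, I'll put each aliquot in the gel alone, where one that still attracts should pull cells inward.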